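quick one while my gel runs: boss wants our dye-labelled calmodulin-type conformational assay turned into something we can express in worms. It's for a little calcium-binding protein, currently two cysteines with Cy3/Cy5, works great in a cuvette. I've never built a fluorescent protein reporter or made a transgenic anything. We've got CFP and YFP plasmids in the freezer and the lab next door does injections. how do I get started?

Put your protein between CFP and YFP, as in the cameleon calcium sensors, and get it working in bacteria before making worms. Fluorescent proteins are much bulkier than dyes, so inserting them at your cysteine sites could disrupt folding or movement. Start with the ends, even if they barely move apart, since FRET also responds to rotation. Only testing will show whether that's enough for your protein.

- Check your plasmids. Plain CFP and YFP will do for a pilot, but mTurquoise2 and Citrine or Venus are better.
- Make six to eight His-tagged fusions by Gibson assembly, with linkers of roughly two to eight residues. If your cysteines are far from the ends, include versions with floppy termini trimmed.
- Excite at 430 nm and compare the 527/475 nm emission ratio in 1 mM EGTA and 1 mM free calcium. Aim for at least a 20 to 30% change. If it's weak, try several pairings of circularly permuted CFP and Venus, which sit at different angles, or add a peptide your protein binds.
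- Titrate the winner, since resting cytosolic calcium is around 100 nM and affinity must suit your cells.
- Order it codon-optimised for worms with synthetic introns, under a tissue-specific promoter. Pharyngeal myo-2 is an easy first test, injected at a few ng/µL because more can be toxic.

Talk to next door now about vectors and co-injection markers, and keep three independent lines. Allow two to three months overall. Also ask your boss whether the aim is this protein's conformation or just calcium, because existing GCaMP or cameleon strains would save you the whole build.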